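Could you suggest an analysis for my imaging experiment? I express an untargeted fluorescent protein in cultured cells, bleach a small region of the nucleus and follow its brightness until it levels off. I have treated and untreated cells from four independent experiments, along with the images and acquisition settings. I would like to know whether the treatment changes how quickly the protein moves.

Most people would first fit a formula with one diffusion coefficient, D, and an instantaneous bleach. That can report a change even when most molecules move exactly as before. If a few percent are slow, they linger in the beam, bleach deeply and pull D down out of proportion to their number. Ignoring movement during the bleach lowers it too.

Instead, simulate diffusion within each nuclear outline, allowing no escape and using your actual bleach duration and imaging delay. Adjust the bleach rate to match the first post-bleach profile. Fit one component in each condition, tail included, then average the residuals across nuclei and examine the earliest frames.

Labs disagree about whether free fluorescent protein has a slow pool, so let this check decide. Add one only where it removes a mismatch that recurs across experiments, starting near 50 µm²/s for the fast D, 1 µm²/s for the slow D and 5% for the slow fraction. Then compare the fast D and slow fraction separately, resampling whole experiments for confidence intervals.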